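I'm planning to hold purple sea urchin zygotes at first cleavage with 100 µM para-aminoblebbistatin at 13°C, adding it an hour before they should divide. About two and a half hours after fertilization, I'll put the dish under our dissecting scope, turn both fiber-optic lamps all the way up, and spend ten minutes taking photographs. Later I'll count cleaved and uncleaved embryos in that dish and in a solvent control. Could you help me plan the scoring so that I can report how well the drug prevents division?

The usual approach is to photograph and score one dish, but your photography could cause the divisions you count. Arrested purple urchin embryos start constricting under 5–7 minutes of intense white fiber-optic light and can finish dividing with the drug still present. Whether light inactivates the drug or lamp heat is responsible is unknown, so control both.

Keep the main culture covered. Once the solvent controls have divided, withdraw two aliquots. Give one your full photography session and keep the other dark at the same temperature, watching for warming under the lamps. Score them together, counting pronounced furrows or completed divisions as escape. Elongation, equatorial flattening, slight constriction and two nuclei all occur in blocked embryos.

If both aliquots escape, check the dose, dissolution and time of addition. If neither does, that exposure is usable for viewing. If only the photographed one escapes, try less light and heat and compare again, since a shorter or dimmer session isn't necessarily safe. Take the count you report from embryos that never went under the lamps.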